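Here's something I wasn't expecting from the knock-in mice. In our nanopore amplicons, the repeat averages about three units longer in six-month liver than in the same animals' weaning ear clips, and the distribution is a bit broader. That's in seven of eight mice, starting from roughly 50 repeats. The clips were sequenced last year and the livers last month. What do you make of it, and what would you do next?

It looks like somatic expansion. Liver is particularly prone to it in many repeat models, and a small gain with broadening is plausible by six months. However, tissue and age are completely confounded with sequencing batch, and a change in basecalling model or mode, chemistry or PCR could also shift lengths by a few units. Depth won't remove such an offset, and its size for your repeat needs checking.

First, rebasecall both raw datasets with the same model, if the chemistry allows, and compare each strand separately. Then amplify leftover clip and liver DNA together, with matched input and cycles, and run them on one flow cell or by capillary electrophoresis, which also checks the nanopore counts. Real expansion should persist, usually with a tail towards longer alleles, so compare an expansion index as well as the mode.

If it holds, add six-month ear and weanling liver to separate tissue from age.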